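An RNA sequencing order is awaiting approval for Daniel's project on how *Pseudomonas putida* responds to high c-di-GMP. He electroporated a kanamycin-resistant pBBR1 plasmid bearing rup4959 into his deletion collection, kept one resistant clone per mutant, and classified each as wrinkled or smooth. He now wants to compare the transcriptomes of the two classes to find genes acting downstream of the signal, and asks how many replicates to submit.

Most people would start with a power calculation, but replicating a misclassified clone only repeats the mistake. These plasmids have been reported to rearrange after electroporation, though not after conjugation. Daniel's smooth class could therefore include resistant cells whose c-di-GMP never rose. That report is qualitative and from a single group, so sequencing his recovered plasmids is the direct check.

Before ordering, he should rebuild the strains by triparental mating, including wild-type and empty-vector controls.

1. Pool overnight mutant, *E. coli* donor and pRK600 helper cultures, 0.75 mL each. Wash and concentrate into 50 µL LB.
2. Incubate overnight at 30°C on a 0.45 µm filter over nonselective agar.
3. Suspend in 10 mL M9 and spread dilutions on LB containing 100 µg/mL nitrofurantoin and 25 µg/mL kanamycin.
4. Streak 50 or more exconjugants each and record morphology proportions under a stereomicroscope at 48 hours.

A mutant belongs in the smooth class only if its plasmid is intact and smoothness persists in 50 fresh exconjugants after curing and remating. Any mutant that splits should contribute each type separately.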